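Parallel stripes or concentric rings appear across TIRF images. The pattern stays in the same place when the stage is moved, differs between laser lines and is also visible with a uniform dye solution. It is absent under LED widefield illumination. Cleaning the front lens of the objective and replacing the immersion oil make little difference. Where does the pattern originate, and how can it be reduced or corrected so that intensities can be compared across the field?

These are almost certainly interference fringes from coherent laser light in the excitation path. Stripes usually come from reflections between optical surfaces, such as a dichroic or filter, and rings from dust.

Clean accessible optics, reseat the fibre and check that the beam is focused at the back focal plane. Swapping the filter cube helps locate the source. If available, spinning the beam azimuthally during each exposure averages out most fringes.

Correct the remainder by flat-fielding. Average about 20 images of uniform dye for each laser, at the same angle and focus as your samples. Subtract a dark frame from both sample and reference, then divide the sample by the reference normalized to its mean. Repeat every session and check on a second dye field, since fringes drift.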